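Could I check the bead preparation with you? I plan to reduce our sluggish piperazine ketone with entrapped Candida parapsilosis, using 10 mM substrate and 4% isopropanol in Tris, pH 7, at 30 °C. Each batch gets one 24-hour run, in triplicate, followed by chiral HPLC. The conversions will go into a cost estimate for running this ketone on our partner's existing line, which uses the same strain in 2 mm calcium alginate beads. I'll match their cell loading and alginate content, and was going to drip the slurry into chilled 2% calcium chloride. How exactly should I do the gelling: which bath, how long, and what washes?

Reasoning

Since these conversions will price a run on your partner's line, the beads should behave like theirs. A different gelling ion or smaller bead might improve strength or conversion, but it would make the estimate less representative. I would leave calcium only if something in this reaction threatened the gel.

The usual threat is phosphate or citrate stripping out calcium, and Tris does not do that appreciably. The piperazine may be partly protonated at pH 7, depending on its substituents, but 10 mM of a mostly singly charged or neutral amine should compete poorly with calcium crosslinks. Isopropanol at 4% should not harm the gel, and gradual weakening over repeated cycles hardly applies to one 24-hour run. Diffusion is less likely to limit a sluggish substrate than a fast one, and any diffusion limit or retention in the beads would also occur on their line. I see no good reason to depart from ordinary gelling, and I am fairly confident the beads will hold.

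Go ahead with chilled 2% calcium chloride in water, using about ten bath volumes per volume of slurry. Drip with gentle stirring, adjusting the needle to give 2 mm beads after curing, and leave them for one hour at about 4 °C after the last drop. Drain, wash three times for about five minutes each in ten volumes of your pH 7 Tris, then bring them to 30 °C and use them that day. If your partner's procedure specifies a different curing time or rinse, use theirs, since that is the process you are costing.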